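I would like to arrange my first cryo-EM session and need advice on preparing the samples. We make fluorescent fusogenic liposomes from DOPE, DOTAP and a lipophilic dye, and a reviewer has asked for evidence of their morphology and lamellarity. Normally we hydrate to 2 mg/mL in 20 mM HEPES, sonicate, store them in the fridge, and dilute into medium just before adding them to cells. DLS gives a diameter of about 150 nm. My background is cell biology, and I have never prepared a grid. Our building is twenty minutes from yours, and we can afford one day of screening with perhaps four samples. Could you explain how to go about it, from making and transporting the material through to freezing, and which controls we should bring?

Bring fresh liposomes at 2 mg/mL in HEPES, the same without dye, the same freshly diluted into serum-free medium, and a DOPC/DOTAP/dye bilayer control. Keep the medium sample near 1 mg/mL, since cell doses are too dilute to image.

Prepare them the day before, check DLS, and carry 100 µL of each, dark and chilled but unfrozen, with spare buffer and medium. Mix the medium sample just before freezing.

Ask the facility to freeze three grids each, starting with 3 µL on glow-discharged holey carbon, blotting for 3 to 5 seconds, and plunging into liquid ethane. If holes are empty, apply sample twice.

Agree the freezing temperature beforehand. With around 5 mol% dye, DOPE/DOTAP can develop connections between bilayers from room temperature upward, and these may persist after cooling, so match and record thermal histories, including sonication. I'd use 4 °C, but 37 °C for the medium sample, whose differences could then reflect warmth or medium. Score at least 100 particles each, including dense, nonlamellar ones.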